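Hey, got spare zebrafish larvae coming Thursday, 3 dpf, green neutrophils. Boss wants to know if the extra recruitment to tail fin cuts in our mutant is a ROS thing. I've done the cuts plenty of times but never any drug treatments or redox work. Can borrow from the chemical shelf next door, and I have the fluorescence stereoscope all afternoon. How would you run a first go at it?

I'd use DPI (diphenyleneiodonium), which inhibits Duox, the oxidase that makes the wound's hydrogen peroxide signal, and ask whether it closes the gap between mutant and controls. Run four groups: mutants and wild types, ideally siblings, each with DPI or vehicle. Aim for 15 to 20 larvae per group, plus a few uncut ones for baseline.

Make a 10 mM stock in DMSO and dilute to 100 µM in E3, with 1% DMSO as the vehicle control. That is the usual short-exposure dose, but it can be toxic, so add a 25 µM group if you have spare fish. Pretreat for 45 to 60 minutes, anaesthetise in tricaine and cut just beyond the notochord. Keep the drug present during cutting and recovery, since peroxide peaks at about 20 minutes. Stagger the groups so that each gets the same interval.

Hold them at 28°C, then photograph at one hour, and again at three if that's nearer when your phenotype shows. Count neutrophils within 200 µm of the cut on coded images, excluding larvae with poor circulation. Photograph the uncut fish whole, too, since a mutant with more neutrophils overall may recruit more for that reason alone.

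First check that DPI reduced recruitment in wild types. If it didn't, try fresh stock. If both genotypes fall to a similar level, the extra recruitment probably needs ROS, though near-zero counts in both call for a lower dose. If the mutant keeps its excess, another signal is more likely.

DPI also hits other flavoproteins, so confirm a positive result with duox knockdown. If next door has none, VAS2870 is another oxidase inhibitor, but pilot the dose. Antioxidants such as propyl gallate or Tempol are poor substitutes, since they can convert superoxide to peroxide and may leave your signal intact. To ask whether the mutant actually makes more peroxide, follow up with the probe pentafluorobenzenesulfonyl fluorescein and compare wound margins at 20 to 30 minutes.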